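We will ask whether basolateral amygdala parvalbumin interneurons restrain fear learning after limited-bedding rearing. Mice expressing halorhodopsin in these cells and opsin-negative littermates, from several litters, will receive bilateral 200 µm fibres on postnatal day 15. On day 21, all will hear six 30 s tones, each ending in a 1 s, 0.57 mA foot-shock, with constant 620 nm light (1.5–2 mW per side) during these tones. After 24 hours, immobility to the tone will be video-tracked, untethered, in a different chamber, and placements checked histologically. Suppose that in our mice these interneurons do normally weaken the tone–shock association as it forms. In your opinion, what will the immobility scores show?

Silencing these interneurons during the tones should disinhibit basolateral principal neurons while tone and shock inputs converge. Because the shock occupies the last second of each tone, the light covers both. On your supposition, that removes a brake on the association as it forms.

One concern is that silencing could alter movement or anxiety, which a tracker might score as fear. That could happen during training, but your measurement comes 24 hours later, untethered and without light. Halorhodopsin's direct effects, including chloride loading and rebound firing, subside over seconds to minutes. To explain the result, three minutes of illumination would have to cause a general change in mobility that persists overnight and carries into a different chamber. That is unlikely, and it would show up in pre-tone immobility. The opsin-negative littermates account for surgery, tethering, visible light and heating.

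Another concern is that six shocks at 0.57 mA could leave little room for an increase. Controls would need to be immobile for roughly 80–90% of the tone to hide the effect. That seems unlikely in weanlings whose learning is being restrained as you suppose, although it is easy to see from the control scores.

Finally, 620 nm is somewhat above halorhodopsin's peak, but it remains within the effective range and penetrates tissue well. Your power gives roughly 50–65 mW/mm² at the tip, which should suppress firing over a few hundred micrometres, a useful portion of the nucleus when the fibres are well placed.

I expect the halorhodopsin mice to show more immobility to the tone than their opsin-negative littermates, with similar, low immobility before the first tone. That pattern would indicate a stronger tone–shock memory, and would support the conclusion that these interneurons restrain fear acquisition in your limited-bedding mice.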